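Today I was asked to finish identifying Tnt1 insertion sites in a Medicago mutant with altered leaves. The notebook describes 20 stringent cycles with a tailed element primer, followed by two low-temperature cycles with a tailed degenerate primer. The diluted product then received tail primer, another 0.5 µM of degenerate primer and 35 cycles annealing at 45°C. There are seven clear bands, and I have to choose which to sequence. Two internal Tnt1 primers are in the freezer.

The degenerate primer was replenished for 35 cycles at 45°C, so it could keep priming throughout reamplification. I could expect genuine junctions if its opportunity had ended after those first two cycles, since background needs two inefficient priming events and a junction needs just one. This program gives background plenty of chances to catch up, so the customary suspicion is warranted. I will nest with the two internal primers in turn, run a degenerate-primer-only control, and sequence bands showing the predicted size shift. Each must read through the Tnt1 end into plant DNA.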